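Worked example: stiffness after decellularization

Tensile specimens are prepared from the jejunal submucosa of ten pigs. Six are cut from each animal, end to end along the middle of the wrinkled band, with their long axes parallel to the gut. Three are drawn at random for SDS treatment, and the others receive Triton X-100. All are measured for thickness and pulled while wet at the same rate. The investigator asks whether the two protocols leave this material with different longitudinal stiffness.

First establish that both protocols received comparable tissue. In porcine jejunal submucosa, this fails when one treatment is given the smooth region and the other the neighboring wrinkled region, as can happen with strips from opposite sides of a sheet. The regions can respond differently to a detergent despite similar collagen content, so such a comparison mixes tissue with treatment.

In this example, every specimen came from the wrinkled band, had the same orientation and was allocated at random. Region is constant and cannot account for a difference between the groups. A standard paired comparison is appropriate.

Calculate each specimen's modulus over the same strain range. Average the three values for each protocol within each pig, and take the SDS average minus the Triton average. The ten resulting differences give a 95% confidence interval of mean ± 2.262 × SD/√10. An interval that excludes zero supports a protocol effect, and its endpoints show how large that effect might be. Report the finding as the longitudinal stiffness difference in wrinkled submucosa.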